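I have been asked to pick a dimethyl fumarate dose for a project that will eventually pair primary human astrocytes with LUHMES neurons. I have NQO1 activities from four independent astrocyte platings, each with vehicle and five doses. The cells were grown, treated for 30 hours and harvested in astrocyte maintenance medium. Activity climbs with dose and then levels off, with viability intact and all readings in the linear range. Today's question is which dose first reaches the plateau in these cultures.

Could the medium be causing that plateau? Neuronal medium based on Advanced DMEM/F12 can raise basal Nrf2 activity in astrocytes until activators add nothing. These cells never left maintenance medium, though, and they respond over vehicle, so I can treat this as an ordinary dose-response curve.

I will normalize activity to protein, divide by each plating's vehicle value and fit the curve, keeping the plating as my unit of replication. Then I will report the lowest dose giving nearly maximal induction, with its uncertainty and the culture conditions it applies to.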